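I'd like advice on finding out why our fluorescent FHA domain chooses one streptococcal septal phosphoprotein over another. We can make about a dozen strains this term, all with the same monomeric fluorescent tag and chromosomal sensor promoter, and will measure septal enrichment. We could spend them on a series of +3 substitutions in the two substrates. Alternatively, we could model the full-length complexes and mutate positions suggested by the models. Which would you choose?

People often worry that the tag will cluster the sensor, but your monomeric version makes that an unlikely driver.

The real difference between your options is that the first confines the search to the best-known recognition site. Intact molecules may be told apart by features well away from that site, or just by how much of each is within reach, and a narrow scan sees neither.

Your +3 series would probably yield varying brightness on the same target and no recruitment to the other. You could use up the term and credit that residue with a choice that it doesn't explain.

Take the second route, because the local motif need not by itself account for an FHA domain's selectivity in cells. Begin with a threonine-to-alanine mutant of each substrate to establish which one is needed. Model both whole phosphoproteins with the domain, for instance in AlphaFold3. Compare interfaces and predicted aligned errors, since a non-recruiter can dock just as confidently. One candidate contact joins a helix 14–18 residues past the phosphothreonine to the domain's loop between strands 7 and 8, but choose from your own models.

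Make two-residue changes in the substrate, the sensor and both, borrowing loop residues from a non-recruiting homolog. Check phosphorylation and sensor abundance, and watch for bright aggregates, which can mimic lost binding. Reserve a few strains for domains with different peptide preferences. If they all pick your target, a greater supply of accessible phosphothreonine may be part of the answer.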